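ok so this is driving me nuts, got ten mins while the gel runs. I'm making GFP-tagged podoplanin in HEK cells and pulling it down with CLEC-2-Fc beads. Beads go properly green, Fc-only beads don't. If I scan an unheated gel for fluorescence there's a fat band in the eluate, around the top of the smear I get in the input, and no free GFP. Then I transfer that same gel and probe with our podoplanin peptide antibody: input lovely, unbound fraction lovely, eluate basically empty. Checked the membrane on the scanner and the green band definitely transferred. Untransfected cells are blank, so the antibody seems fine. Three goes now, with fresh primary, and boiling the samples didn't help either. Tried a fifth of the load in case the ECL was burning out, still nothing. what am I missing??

My best bet is that your antibody can't see the glycoform that CLEC-2 binds. CLEC-2 needs sialylated O-glycans on podoplanin, and those can mask an epitope raised against bare peptide. Your beads would then collect the heavily glycosylated form (hence the top of the smear), leaving the antibody-reactive forms unbound. Boiling won't remove sugars.

While the gel runs, look up the immunogen. An ectodomain peptide, especially around the PLAG repeats, would fit. Then try these:

- Probe today's blot with anti-GFP. A strong eluate band confirms that the protein is blottable and gives you a working readout.
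- To test masking, split some denatured eluate into no enzyme, sialidase, and sialidase plus O-glycosidase. Quench the SDS with NP-40 first, digest for 2 to 4 hours at 37°C, and treat input alongside. Recovered peptide antibody signal clinches it. Digest after the pulldown, since desialylation kills binding.
- If it stays blank, add β1-4 galactosidase and N-acetylglucosaminidase, because HEK cells also make branched O-glycans that resist O-glycosidase.

If you need podoplanin-specific detection, try NZ-1 for human or 8.1.1 for mouse, as both recognise the glycosylated protein. A cytoplasmic tail antibody is another option, provided your tag doesn't disrupt its epitope.

Use GFP fluorescence to quantify bound versus unbound, since the peptide antibody is probably missing part of your input too.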